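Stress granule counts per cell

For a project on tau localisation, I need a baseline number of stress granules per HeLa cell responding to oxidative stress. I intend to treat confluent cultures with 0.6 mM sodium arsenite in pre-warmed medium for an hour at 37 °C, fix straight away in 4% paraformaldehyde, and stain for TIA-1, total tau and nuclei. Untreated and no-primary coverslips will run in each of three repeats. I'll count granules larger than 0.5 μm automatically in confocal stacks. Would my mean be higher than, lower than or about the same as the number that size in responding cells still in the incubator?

It should be about the same. Paraformaldehyde added straight away preserves stress granules well, as they take tens of minutes or longer to disperse after arsenite is removed. TIA-1 marks them reliably, and confocal stacks resolve objects above 0.5 μm adequately.

Could the cells be dying instead of responding? That would generally require a much higher dose or several more hours of exposure. An hour at 0.6 mM is a standard, reversible stress, during which HeLa cells stay attached and nearly all form granules. Because almost every cell responds, non-responders will barely dilute the mean, and you can use it as your baseline.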